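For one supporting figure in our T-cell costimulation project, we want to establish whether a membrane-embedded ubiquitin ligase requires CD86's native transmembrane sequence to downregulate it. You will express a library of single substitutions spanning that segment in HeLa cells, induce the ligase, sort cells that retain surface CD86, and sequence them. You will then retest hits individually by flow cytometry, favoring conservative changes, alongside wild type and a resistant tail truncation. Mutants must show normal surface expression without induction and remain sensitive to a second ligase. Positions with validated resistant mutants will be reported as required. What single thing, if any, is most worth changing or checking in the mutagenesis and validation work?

We want to move from a resistant point mutant to a requirement for the native sequence. That assumes the resistance is real, the mutant is otherwise a competent substrate, and the substitution works by removing something the ligase needs. Individual retesting deals with sorting noise and cells that failed to induce. Normal surface expression argues against misfolding or overexpression, and sensitivity to the second ligase shows that the mutant can still be ubiquitinated and cleared. The tail truncation shows us what resistance looks like.

That leaves the last assumption, so let us imagine a ligase that accepts almost any transmembrane helix, provided it can get close enough to reach the tail lysines. A substitution adds a bulky side chain that obstructs this approach, or creates a surface that makes CD86 pair with itself or a neighbour. The mutant reaches the surface and resists reproducibly, while a second ligase that docks differently still removes it. Such hits could even cluster on one helical face. They would pass all our tests, although the native sequence was dispensable. Favouring conservative changes helps, but in a tightly packed membrane interface even an extra methyl group can matter.

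Could the library settle this? Resistance with many different replacements at one position, including small ones, would favour loss of a native contact. But every variant keeps the rest of the helix, and if recognition is spread over redundant contacts, we might get no hits despite a real requirement. We need to take the sequence away altogether.

The main risk is mistaking interference by a new residue for a need for the old one, so we should add a full replacement of the segment with an unrelated helix of the same length, keeping CD86's ectodomain, flanking residues and tail, and put it through the existing validation. If it is still downregulated, the native sequence is not required, whatever the point mutants do. If it resists and passes the controls, we have support for the claim.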